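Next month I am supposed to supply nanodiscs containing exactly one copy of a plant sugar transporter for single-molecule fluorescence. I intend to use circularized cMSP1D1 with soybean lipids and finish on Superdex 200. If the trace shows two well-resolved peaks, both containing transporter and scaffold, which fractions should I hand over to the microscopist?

My instinct is to hand over the later peak as the lighter species, but position cannot settle this. With human VDAC1 in cMSP1D1 and DMPC:DMPG, the later Superdex 200 peak is the one with two copies. It even lines up approximately with the mostly one-copy discs formed by the shorter cMSP1D1ΔH5 belt. Whether a transporter in soybean lipids behaves that way is unsettled, so I have no grounds for assuming either order.

The place to start is to store the peaks separately and measure what each contains. I will remove empty discs using a tag on the transporter, then run both pools on SDS-PAGE with known amounts of each protein. A disc has two scaffolds, so mean copies = 2 × moles of transporter ÷ moles of scaffold. I am looking for a molar ratio near 0.5.

That average is only provisional, and the fluorescence experiment depends on individual particles. I will follow it with cryo-EM of both pools and give the microscopist whichever one shows a single transporter per disc.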